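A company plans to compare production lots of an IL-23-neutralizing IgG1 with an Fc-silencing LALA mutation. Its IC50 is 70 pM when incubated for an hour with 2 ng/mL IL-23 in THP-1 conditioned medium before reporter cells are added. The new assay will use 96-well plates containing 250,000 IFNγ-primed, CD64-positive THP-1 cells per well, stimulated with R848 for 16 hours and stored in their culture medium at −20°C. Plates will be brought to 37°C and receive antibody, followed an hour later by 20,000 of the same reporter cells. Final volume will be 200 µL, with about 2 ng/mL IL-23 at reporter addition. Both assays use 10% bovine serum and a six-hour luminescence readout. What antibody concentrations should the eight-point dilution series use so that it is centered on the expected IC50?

The existing 70 pM value should transfer unless the new plates change the amount of available antibody or its target.

The most obvious concern is capture by CD64. Assuming 100,000 receptors per cell, 250,000 cells supply 2.5 × 10¹⁰ sites. Dividing by 6 × 10²³ per mole and 2 × 10⁻⁴ L gives about 200 pM. That exceeds the IC50, but capture also depends on affinity, which LALA greatly weakens. With an assumed dissociation constant of 100 nM, the bound fraction is about 0.2 nM/100 nM, or 0.2%. Even tenfold tighter binding together with several times more receptors would not warrant moving the series.

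Continued IL-23 secretion could raise the target load. However, freezing at −20°C without cryoprotectant should kill nearly all the THP-1 cells, and the concentration at reporter addition is stated to match the original 2 ng/mL. Serum, preincubation, reporter cells and readout time also match.

Free p40 could consume antibody if the epitope lies on that subunit, but the original IC50 was measured in THP-1 conditioned medium, so it should already reflect secreted p40. Different stimulation or release from broken cells could change that burden, although nothing stated establishes a large shift. Released proteases are unlikely to destroy much IgG in 10% serum at neutral pH.

The series should therefore be centered on 70 pM. Eight threefold steps place the top concentration 3.5 steps above the center, at 70 × 3³·⁵, or approximately 3,300 pM. Successive division by three gives final concentrations in the 200 µL well of about 3,300, 1,100, 370, 120, 41, 14, 4.5 and 1.5 pM. The IC50 is expected, with fairly high confidence, to fall between the two middle points.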